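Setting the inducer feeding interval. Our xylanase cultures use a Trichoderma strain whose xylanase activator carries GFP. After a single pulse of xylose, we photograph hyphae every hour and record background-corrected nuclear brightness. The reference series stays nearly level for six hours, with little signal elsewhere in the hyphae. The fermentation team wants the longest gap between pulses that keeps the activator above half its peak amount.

1. Do not set the interval from brightness yet. Protease-resistant GFP can survive the activator's destruction and apparently remain in nuclei, making you feed too late.
2. Freeze biomass at every imaging time, so both measurements describe the same moment. Extract cold with protease inhibitors to limit further cleavage.
3. Run an anti-GFP Western blot with about 20 µg per lane. Keep the membrane from the fusion down to 27 kDa, because size distinguishes intact activator from released GFP.
4. Include untagged, lightly loaded GFP-only and stable-fusion controls. These help identify background bands, free GFP and extraction damage, respectively.
5. Divide the unsaturated full-length signal by the sum of all GFP-specific bands. If this fraction stays high, brightness is a usable proxy.
6. Otherwise, schedule feeding before the loading-normalized full-length band drops to half its peak, since that band measures intact activator. Check the schedule against target transcripts, and blot nuclear fractions if the threshold concerns nuclei specifically.
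7. Repeat for each new fusion. Some stay intact, and no general correction factor is known.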